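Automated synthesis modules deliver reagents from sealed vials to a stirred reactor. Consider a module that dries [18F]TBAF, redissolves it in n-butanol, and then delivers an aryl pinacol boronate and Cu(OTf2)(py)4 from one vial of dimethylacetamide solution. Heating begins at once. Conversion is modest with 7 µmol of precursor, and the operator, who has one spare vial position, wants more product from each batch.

Give the copper complex its own vial. Program the module to deliver it to the fluoride, stir for 5 minutes at room temperature, and only then transfer the boronate and heat to 110 °C. At low loading, this sequence can roughly double conversion, possibly because copper binds fluoride first. A shared vial prevents that head start, and filling it with extra precursor merely compensates at greater cost. The benefit has not been established across substrates, so compare both programs in replicate before changing the loading.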